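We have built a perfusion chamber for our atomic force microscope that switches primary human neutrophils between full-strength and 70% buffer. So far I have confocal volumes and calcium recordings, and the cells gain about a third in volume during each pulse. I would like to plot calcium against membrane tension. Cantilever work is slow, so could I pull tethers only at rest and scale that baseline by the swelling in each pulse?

You need tethers during the pulses too. Neutrophils are covered in folds that can open at almost constant tension, so scaling by volume could give you a tension axis along which tension never changed.

1. Calculate the area required. For a roughly round cell, A/A₀ = (V/V₀)^(2/3). A third more volume needs about 20% more area, against a reserve of roughly 100%. Your starting prediction should be an after-to-before force ratio near 1.0, even for cells with low baselines.

2. Record the cantilever's tether force plateau on each cell before and during a pulse, keeping retraction speed fixed. Acquire volumes at matching times on the same coating. Include switches between two full-strength buffers to reveal flow effects.

3. Decide on the smallest force change that would matter, and collect enough pairs for the confidence interval to exclude it if force stays flat. Confirm that the cantilever resolves the drop expected from Arp2/3 inhibition.

4. Convert force with T = F²/(8π²κ), where κ is bending rigidity. If κ is constant, squaring the force ratio gives the tension ratio. This apparent tension includes attachment of the membrane to the cortex.

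5. If you need a range of tensions, perfuse progressively weaker buffers until force starts climbing, and use dye exclusion to check that cells stay intact.

6. Link calcium to tension only where you have measured a tension change. Shape, curvature and ion dilution could also affect the signal, so try confining cells in full-strength buffer as an independent deformation.

The flat prediction rests on mild shocks in neutrophil-like cells, with unfolding inferred, and findings differ between laboratories. Let your own paired pulls settle it for this chamber. Small or brief rises could still escape detection, so sample close to the switch if that is when calcium responds.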